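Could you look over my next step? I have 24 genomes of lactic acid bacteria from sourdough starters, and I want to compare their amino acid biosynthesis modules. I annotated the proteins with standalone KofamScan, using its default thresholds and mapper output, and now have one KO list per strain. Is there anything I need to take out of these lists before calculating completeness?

No, you can use them as they are. Removal or rescoring is needed when a tool accepts any hit to KOfam profiles that have no bit score threshold, as MicrobeAnnotator v2.05 does, because false calls then fill in pathway steps. Your KofamScan run assigned nothing from those profiles.

Calculate completeness with the same module definitions for all 24 strains and compare them. Should a conclusion later hinge on a missing enzyme, consider a below-threshold candidate only if all its qualifying hits agree on one KO, and check its alignment.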